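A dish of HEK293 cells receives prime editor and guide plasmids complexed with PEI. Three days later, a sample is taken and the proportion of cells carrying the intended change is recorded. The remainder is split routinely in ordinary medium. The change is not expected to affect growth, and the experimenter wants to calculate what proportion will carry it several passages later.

Begin with N cells, a fraction p of them edited. If all double g times, p is unchanged, which is the obvious forecast.

However, editing favors cells that absorbed the most complex, and that dose probably injures them. Let them fall d doublings behind, counting death as lost growth and ignoring further editing. There are then Np × 2^(g − d) edited cells and N(1 − p) × 2^g others. Dividing edited by total gives:

f = p/[p + (1 − p)2^d].

For illustration, p = 0.30 and d = 2 give about 0.10. Thus a neutral, heritable edit becomes rarer after day three.

The mechanism is inferred and d has no established value, so measure f every third day until it stabilizes. The model also predicts that the disadvantage ends with recovery. Test this by combining equal numbers of sorted, rested edited and unedited cells, whose ratio should persist over twelve days.

Less toxic reagents lower d, while selecting for an integrated editor removes untransfected competitors. Integration only pays if the editor is made, so choose CAG over CMV and verify expression before attributing weak editing to the guide.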